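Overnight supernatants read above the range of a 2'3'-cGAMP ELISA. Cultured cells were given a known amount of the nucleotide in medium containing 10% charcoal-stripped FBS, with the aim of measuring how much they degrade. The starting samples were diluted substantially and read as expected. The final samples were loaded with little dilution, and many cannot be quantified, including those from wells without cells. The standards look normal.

The likely cause is that the cGAMP is still there. Ordinary FBS degrades it through soluble ENPP1, and it is natural to expect the same from stripped FBS, because charcoal treatment mainly targets small molecules. However, keeping bulk protein does not ensure that a given enzyme remains active. Stripped serum can leave cGAMP largely intact overnight, so substantial loss should be expected only where cells provide active ENPP1.

First, reassay any saved supernatant. Use a dilution factor equal to the expected concentration divided by the standard curve's midpoint, taking the input as the expected value for cell-free, ENPP1-negative and fully inhibited wells. An input of 100 ng/mL and a midpoint of 1 ng/mL require 1:100. Include smaller dilutions for cells with positive or unknown ENPP1 status. Do not extrapolate from the off-scale readings.

If nothing was saved, repeat the experiment as follows.

1. Wash off the growth medium and replace it with the stripped-serum medium.
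2. Prepare cell-free wells and an ENPP1-expressing positive control.
3. Give any test inhibitor a 30-minute head start, then add cGAMP at 100 ng/mL.
4. Collect at once and after about 20 hours, and dilute as described above.
5. Express each final value as a fraction of its starting value. Divide the fraction with cells by the fraction without cells, and subtract the result from one to find cell-dependent loss.

Nearly full recovery without cells means that the medium is behaving properly. Poor recovery there points to the serum lot. If loss occurs only with cells, look for carryover of ordinary serum and see whether an ENPP1 inhibitor prevents it. In mixed cultures, macrophages may supply the enzyme.

Support for this stability is limited to one commercial product, so keep the cell-free check whenever lots change. Do not extend the expectation to ordinary serum or to blood, which should be collected directly into an ENPP1 inhibitor.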